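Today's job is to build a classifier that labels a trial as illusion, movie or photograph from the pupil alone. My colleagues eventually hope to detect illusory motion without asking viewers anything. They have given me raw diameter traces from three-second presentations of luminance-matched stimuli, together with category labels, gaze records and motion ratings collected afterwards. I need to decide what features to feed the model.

The model can only use what my features preserve. A settled, late diameter is the obvious input, but an illusion's distinguishing mark may be a constriction beginning around 350-500 ms and already recovering near one second. Later on, that trial could pass for a photograph.

I will therefore start with baseline-subtracted diameter averaged across the full three seconds. I will add the least-squares slope over about 400-650 ms, which goes negative during constriction, and means on either side of two seconds. The timing is only weakly established, so I will verify it using training participants alone. Testing on held-out people, with and without the first second, will show how much that period contributes.

Good accuracy still would not mean that I can detect perception, because the model might recognise a response to contrast. I will ask for lookalike patterns that appear still, matched in luminance, colour, contrast and spatial frequency. I will also check whether predictions for a single image differ between viewers who did and did not see movement, given comparable fixation. Until then, I can only claim to classify stimuli.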